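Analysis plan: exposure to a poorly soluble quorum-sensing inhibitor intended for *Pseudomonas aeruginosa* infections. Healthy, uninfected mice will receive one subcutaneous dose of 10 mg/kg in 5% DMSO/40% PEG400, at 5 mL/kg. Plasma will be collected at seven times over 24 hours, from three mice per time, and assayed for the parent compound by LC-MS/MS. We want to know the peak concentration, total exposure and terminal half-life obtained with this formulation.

The formulation will be used as proposed. DMSO/PEG400 becomes a problem when the outcome is bacterial burden, inflammation or gut permeability, because the solvents can inhibit bacteria and dampen inflammation, leaving a drug less disease to treat. These mice carry no infection, and the only outcome is drug concentration, so there is no treatment benefit to hide.

The dosing solution will contain 10 mg/kg divided by 5 mL/kg, or 2 mg/mL, confirmed by assay. Samples will be quantified against standards prepared in blank plasma.

We will average the concentrations at each time and perform a standard noncompartmental analysis. The peak will be the highest observed mean. The area under the curve will be summed over successive intervals as (C₁ + C₂) × (t₂ − t₁)/2. We will regress the natural logarithm of concentration on time for at least three quantifiable terminal points, excluding the peak, and report half-life as 0.693 divided by the magnitude of the slope. The estimates will be reported as applying to this formulation and route.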